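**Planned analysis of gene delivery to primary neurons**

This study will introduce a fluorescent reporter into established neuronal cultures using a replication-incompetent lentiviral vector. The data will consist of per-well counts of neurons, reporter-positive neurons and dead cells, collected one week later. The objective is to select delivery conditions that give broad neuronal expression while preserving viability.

Each positive count arises when a particle crosses the material surrounding a neuron and delivers its gene. Hyaluronan accumulates there during maturation and appears to impede that crossing, so with vector alone, some negative cells were simply never reached.

We will accordingly supply fresh hyaluronidase at 10–30 U/mL alongside the vector and retain both for a minimum of two days. Labelled neurons divided by total neurons will be compared with matched enzyme-free wells. That fraction should rise without added mortality, but support is limited, so adoption also requires comparable dead-cell fractions.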